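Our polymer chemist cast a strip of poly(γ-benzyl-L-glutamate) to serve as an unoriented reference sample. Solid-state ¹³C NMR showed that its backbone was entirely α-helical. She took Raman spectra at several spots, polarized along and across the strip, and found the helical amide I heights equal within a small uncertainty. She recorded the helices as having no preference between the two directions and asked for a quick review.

Her reading is sound. Equal amide I heights can mislead when α- and 3₁-helices occur together, because their opposite polarizations can cancel even when both are aligned. Such samples need other helical bands checked before anyone calls them random. Here the NMR shows only α-helices, so there is no second type to cancel their signal. She can calculate P = (I∥ − I⊥)/(I∥ + I⊥) from amide I as usual, report the near-zero value with its uncertainty, and use the strip as her reference for those two directions.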